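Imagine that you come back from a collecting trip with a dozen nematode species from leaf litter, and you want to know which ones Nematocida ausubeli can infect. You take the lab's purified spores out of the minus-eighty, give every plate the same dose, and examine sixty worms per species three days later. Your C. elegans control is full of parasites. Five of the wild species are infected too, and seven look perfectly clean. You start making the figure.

If that figure says "seven non-hosts", you may be crediting the worms with something your freezer did. Spores stored at minus eighty can lose their hold on a barely susceptible species and still infect C. elegans. Your control passes either way. Before you call anything uninfected, you need to challenge it with spores that have never been frozen.

Here is how you arrange that. Keep the parasite going in live cultures, and time your larvae for purification day. On that day, purify the spores, filter out worms and eggs, count, and plate. A short wait on ice is reasonable, but we know of no safe storage period.

Divide the preparation among all your species at equal doses, with a permissive host and plates without spores. Use at least two strains of each species, and add a higher dose. Run perhaps three rounds, purifying anew each time. If you stagger the species, each group gets its own preparation and controls. Hold the plates at 23 degrees, score meronts and spores at about 72 hours, and return to the negatives at 120.

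Write down spore age, storage history, and infected and total counts. Your five original positives still count. Anything infected only by fresh spores is weakly susceptible. For the rest, say "no infection detected under these conditions", and divide three by the number examined. Zero out of sixty gives a 95 percent upper bound of about five percent, for that inoculum alone.

Now, the evidence behind this precaution is thin. We don't know whether freezing or age is responsible, how fast it happens, or whether more spores would help. You can check your own stock by testing one preparation fresh and after storage, with identical doses and strains. Include the hardest host that fresh spores infect, and make it your sensitivity control afterwards. For everyday infections of C. elegans, carry on using the freezer.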